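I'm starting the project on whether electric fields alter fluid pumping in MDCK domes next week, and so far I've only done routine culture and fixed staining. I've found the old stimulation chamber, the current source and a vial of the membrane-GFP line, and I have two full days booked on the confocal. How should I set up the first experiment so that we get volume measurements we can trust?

Plan to control migration: a field makes MDCK sheets crawl, which can empty domes that would otherwise swell, probably by opening their rims. Use the first confocal day to establish reliable measurements and stall migration, and the second to compare one field strength with shams. Thaw the cells today, since recovery and doming can take ten days or more, and move the booking if necessary. Seed densely on staggered dates, using impermeable, coverslip-thickness supports that fit the chamber.

- Test the chamber beforehand without cells, checking leaks, pH and temperature under current. Keep Ag/AgCl electrodes in separate reservoirs, connected through 2% agarose bridges.
- Use medium with 20 mM HEPES at 37°C, adding CO2 if it contains normal bicarbonate, and allow 30 minutes to settle.
- Choose a water or silicone immersion objective, because index mismatch distorts height. Take 1 µm steps every five to ten minutes at low power, leaving generous headroom and including the surrounding monolayer.
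- On day one, repeat stacks back to back to estimate measurement error, then follow five to ten unstimulated domes for four hours.
- Titrate the PI3K inhibitor LY294002 on stimulated monolayers until migration stalls, starting near 25 µM (too much reverses it). Remove silicone stencils, which absorb it, pretreat for an hour and keep it present throughout.
- On day two, record an hour each of baseline, stimulation and recovery, alternating field and sham chambers. Run both with and without inhibitor, which may itself affect pumping. Start around 7.5 V/cm, which takes roughly 11 mA per 10 mm² of channel cross-section.

Segment the lumen in 3D and normalize each dome to its baseline. Infer pumping only where surrounding cells move no more than in shams, and report the other domes separately. Domes collapse and refill spontaneously, so score collapses separately and compare filling rates between them. Treat this as a pilot, since your replicates are chambers.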